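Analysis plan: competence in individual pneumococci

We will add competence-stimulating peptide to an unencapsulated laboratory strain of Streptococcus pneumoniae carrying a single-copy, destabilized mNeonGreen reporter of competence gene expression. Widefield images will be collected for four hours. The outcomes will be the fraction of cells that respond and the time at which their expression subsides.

Dark cells will not be scored as nonresponders until the tag is validated. In at least one S. pyogenes strain, ASV makes this fluorophore nearly invisible, while LDD stays visible but loses about half its culture signal within three hours of translation arrest. Pneumococci may differ, so we will compare induced ASV, LDD, untagged and promoterless cells before and three hours after adding 100 µg/mL spectinomycin or water. We will adopt a tag that fades yet stays above background, trying LDD first and confirming with a natural shutdown. Untagged cells will be the stable control, and mRNA will time changes faster than hours.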